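When you UV-crosslink cultured human cells and isolate RNA–protein complexes by phase separation, some protein rises with UV despite carrying no detectable RNA. Even β-tubulin does this. Calling binders by enrichment over a separately extracted, unirradiated control therefore risks false positives, even after repeated extraction. Crosslinked complexes probably carry free protein along, but that isn't established, and some protein may instead lose its RNA during handling.

Either way, purify the complexes and test for an RNase-dependent gel shift. Attached RNA slows migration, so digestion returns a binder to its normal mass.

First, precipitate with lithium chloride, which recovers less free protein than methanol without detectable RNA loss. Emulsify 200 µL of interphase suspension in guanidinium-phenol with about 7% chloroform. Layer on four parts of 3.75 M lithium chloride in 50% isopropanol. Invert slowly and rest for one minute, repeating at least four times; quick mixing loses up to half the RNA. Then vortex, spin at 14,000 × g for five minutes, and wash with 95% methanol. Deplete DNA and precipitate again.

Before any protease treatment, incubate equal aliquots with and without RNase Cocktail (2 µL per 15 µg RNA, minimum 0.2 µL) for two hours at 37 °C. Immunoblot beside unirradiated material and input lysate. RNase should strengthen nucleolin's normal-mass band, leaving β-tubulin absent or unchanged; otherwise, troubleshoot. If your candidate's band clearly strengthens, only after UV, report binding. If it is unchanged or absent, try an independent in-cell assay, because gels can miss real binders. This detects attached RNA, not where free protein comes from.

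For mass spectrometry, pooling equal amounts of heavy SILAC-labeled irradiated cells and light unirradiated cells before extraction is workable, though not shown to beat separate processing. Doubtful hits persist, and cleaner preparations make more trace proteins statistically significant. Assuming equal background in both channels, estimate the bound-to-free ratio as (heavy − light)/(2 × light). When comparing conditions, test only proteins with ratios above 3. This reveals otherwise missed changes but excludes some binders. Near that cutoff, free protein can still change, so confirm by gel.

The problem occurs in HeLa cells at 254 nm across several phase-separation protocols. Its reach to tissues, other organisms or other crosslinking methods isn't established. Most glycoprotein background appears regardless of UV. The capture methods TRAPP and RNA interactome capture are cleaner but still recover some UV-dependent free protein.

Separate processing remains suitable for confirming that UV moves RNA into the interphase, or for comparing conditions in clean fractions for validated binders with ratios well above 3. Treat any new candidate as unproven until it shifts or passes an independent assay.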